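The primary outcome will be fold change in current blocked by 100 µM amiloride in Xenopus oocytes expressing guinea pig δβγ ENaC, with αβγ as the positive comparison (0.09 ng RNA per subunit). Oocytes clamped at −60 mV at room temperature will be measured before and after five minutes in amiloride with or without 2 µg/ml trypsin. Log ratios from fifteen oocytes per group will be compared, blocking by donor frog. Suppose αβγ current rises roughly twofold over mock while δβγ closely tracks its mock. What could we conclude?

Let's start with what the comparison gives us. Each oocyte supplies its own baseline, which removes differences in expression, and the mock accounts for rundown and time spent in amiloride. The twofold αβγ response tells us that trypsin works in this solution and that amiloride washes out well enough for us to see activation.

Could δβγ simply need more trypsin? We are using a dose and time that ordinarily give substantial, often near-maximal, ENaC activation. If δβγ had the same capacity to respond but were cut a few times more slowly, we would still expect a partial rise. To track mock closely, it would need to be roughly an order of magnitude less sensitive. Both channels contain the same γ subunit, the main target of activating cleavage. The δ subunit could shield it, but we have no particular reason to expect so large an effect, and that would itself be a real difference between the channels. Dose therefore limits the scope of our claim without undermining it.

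Next we ask whether a flat current could conceal cleavage. It could, because current depends on channel number, unitary current and open probability. If δβγ is already open most of the time, cutting it would leave little room for an increase. That is quite plausible, but it would explain the lack of activation while leaving the observation intact.

So we can conclude that guinea pig δβγ is not appreciably activated by 2 µg/ml trypsin over five minutes, under conditions that double αβγ current. We would report the channel-by-treatment contrast in log ratios, with the δβγ interval showing how large a response we can exclude. Whether δβγ escapes cleavage or is cleaved without gaining activity is a separate question.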